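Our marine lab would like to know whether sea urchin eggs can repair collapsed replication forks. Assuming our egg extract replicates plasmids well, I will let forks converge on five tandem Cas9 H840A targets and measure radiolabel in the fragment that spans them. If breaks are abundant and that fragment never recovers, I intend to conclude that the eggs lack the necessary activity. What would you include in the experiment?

That conclusion could blame the urchin for a property of the plasmid. Xenopus egg extract completes synthesis to control levels at five enzyme-free nicks protected by Tet repressor, yet shows no detectable completion at five H840A targets. With one target it gives inefficient collapse and detectable, variable synthesis. I cannot say that urchin extract shares this pattern, so let a one-target plasmid tell you.

Replicate both constructs several times, giving each a nuclease-dead partner. Measure linear (L) and circular (C) monomers early, without digestion, to get the collapsed fraction, f = 2L/(L + C). Digest the late products and express the spanning fragment relative to a fragment without targets, then relative to the dead partner. Count only signal above 1 − f/2, the level expected without repair, after allowing for replication efficiency. Identify any shifted material in the lane.

If both constructs sit at baseline, try repressor-protected nicks next to test the extract. Keep the array if it clearly exceeds baseline and repairs as well per collapse. If one target does better, base your study on that construct.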